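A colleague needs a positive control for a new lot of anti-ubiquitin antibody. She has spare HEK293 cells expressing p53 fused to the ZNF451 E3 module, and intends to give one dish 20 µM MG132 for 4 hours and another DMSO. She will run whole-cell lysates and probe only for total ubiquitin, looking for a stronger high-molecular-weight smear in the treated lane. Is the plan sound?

She should use MG132 just as planned. Blocking the proteasome makes polyubiquitinated proteins accumulate, which is exactly what her positive control requires.

The construct might give a reviewer pause, because the same treatment lowers the SUMO2/3 signal on this fusion when it is immunoprecipitated from cleared HEK293 lysates. Outcomes of that kind are not uniform between labs, so someone measuring the fusion's SUMO modification should check drug against vehicle before adopting it. Her blot, however, detects ubiquitin on proteins throughout the cell. The amount of SUMO2/3 on the fusion has no bearing on whether the new antibody sees that smear.

She should match the DMSO concentration between dishes, lyse promptly under conditions that inactivate deubiquitinases, and load equal amounts of protein. A total-protein stain will confirm even loading and transfer near the top of the membrane. If the treated lane shows the heavier smear, she can accept the lysate as her positive control and freeze it in aliquots.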